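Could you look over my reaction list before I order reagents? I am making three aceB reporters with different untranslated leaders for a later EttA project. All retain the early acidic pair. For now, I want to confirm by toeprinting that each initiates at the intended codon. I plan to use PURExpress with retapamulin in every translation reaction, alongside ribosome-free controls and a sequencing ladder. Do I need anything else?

Your list covers this question. The trouble with aceB comes when you look for elongating ribosomes at its acidic pair. Neither buffer nor active EttA shows that site, so locating it takes the ATPase-deficient mutant EttA-EQ2 and a neutralised template for comparison. Your retapamulin holds ribosomes at the start codon, before they can translate the pair, and that is the very position you want to see.

Add the drug before starting translation, incubate each reporter for 15 minutes at 37 °C, and extend your labelled primer. Run each sample next to its ribosome-free control and a ladder made from the same construct. Disregard stops shared with the control, since they arise without ribosomes. An initiating ribosome should stop reverse transcriptase roughly 16 nucleotides downstream of the first base of its start codon. Check that spacing for each leader, and look for additional ribosome-dependent bands that could indicate another start.

Order the reagents as listed and map the three starts with retapamulin.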